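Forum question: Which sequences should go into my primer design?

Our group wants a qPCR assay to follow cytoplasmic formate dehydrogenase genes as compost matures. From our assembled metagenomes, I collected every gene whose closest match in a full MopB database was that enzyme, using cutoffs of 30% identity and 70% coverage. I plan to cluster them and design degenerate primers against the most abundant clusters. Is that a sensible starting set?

Best answer: Screen it first, or your assay may track complex I. Its NuoG subunit is common in aerobes and resembles formate dehydrogenase closely enough to take that label, even from databases containing NuoG. High scores offer no guarantee, because losing the metal ligand hardly lowers them.

Translate every gene, preserving selenocysteine, and align the proteins with known formate dehydrogenases and NuoG. Inspect the column matching selenocysteine 140 of E. coli FdhF. Use only sequences with cysteine or selenocysteine there, setting uncertain ones aside. Then rank your clusters again before designing primers.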